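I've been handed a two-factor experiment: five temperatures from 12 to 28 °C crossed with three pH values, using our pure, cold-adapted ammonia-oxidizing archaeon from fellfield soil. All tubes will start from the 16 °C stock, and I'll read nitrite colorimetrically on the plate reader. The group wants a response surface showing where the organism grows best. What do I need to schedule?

One round of tubes would give me a surface, but its peak could sit too warm. An archaeon of this kind can make nitrite fastest in its first batch at a temperature where each later transfer runs slower. Slightly warmer, it can all but stall after a single transfer, so the warm edge of my surface could mislead too. Adding pH as a factor does nothing about that, since every tube is still fresh from 16 °C.

So I need time for subcultures. I'll run the grid in triplicate and fit the linear stretch of each log nitrite curve. At each pH, I'll continue the quickest temperature and the one above it under unchanged conditions, with a well-mixed 20% inoculum taken at 600–700 μM nitrite. That means transferring by concentration instead of on one shared day.

Wherever slopes keep shrinking, I'll drop that combination and continue the next cooler one. I'm booking the incubators for three passages initially, and the condition I give the group will be the fastest one that keeps its rate.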